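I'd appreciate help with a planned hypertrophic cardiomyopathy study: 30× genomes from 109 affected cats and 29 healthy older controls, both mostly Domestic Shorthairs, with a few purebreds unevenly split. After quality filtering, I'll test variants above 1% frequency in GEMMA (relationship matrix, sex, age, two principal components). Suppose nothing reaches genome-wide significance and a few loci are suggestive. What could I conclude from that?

Let's start with what this method assumes. Mixed-model association works best with large samples, reasonably common alleles and ancestry shared between groups. Small veterinary studies often succeed because a single breed has long haplotypes and one major risk allele. Our mostly random-bred cats have shorter haplotypes and probably several genetic causes. Sequencing takes care of marker coverage, but it cannot make those causes common.

Could the uneven purebreds create false associations? To inflate the whole scan, substantial ancestry differences would have to escape both the relationship matrix and the principal components. With a few purebreds that is unlikely, and inflation would hardly explain an absence of hits. We can check the QQ plot and see whether individual peaks survive dropping those cats.

Power matters much more. We have 218 case chromosomes and only 58 control chromosomes. At intermediate frequencies, the standard error of their frequency difference is roughly 0.07, so genome-wide significance needs a gap of around 40 percentage points. Adjusting for age may cost more power, since controls were chosen for being older. Meanwhile, millions of tests will produce suggestive peaks by chance, and a 1% allele has only about three copies, too few for reliable linear-model p-values.

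We could conclude that no association was detected, and that a single common variant of very large effect is unlikely to explain most cases. Moderate effects, rare causal variants and substantial heritability all remain possible. The suggestive loci are candidates for testing in independent cats, and most will probably not replicate.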